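When does a measurement describe more than its name admits? Preparations of the yeast respiratory enzyme complex I are assayed by their consumption of NADH. A contaminating enzyme consumes it too, so a dead mutant can seem active. Enzyme-free blanks miss this, but a substrate that the contaminant essentially cannot use exposes it.

Likewise, calipers closed on a small tumour in a mouse's cheek also grip muscle. The extra tissue inflates the baseline and flattens the apparent growth, however often the reading is repeated. Both measurements credit one contributor with a shared total.

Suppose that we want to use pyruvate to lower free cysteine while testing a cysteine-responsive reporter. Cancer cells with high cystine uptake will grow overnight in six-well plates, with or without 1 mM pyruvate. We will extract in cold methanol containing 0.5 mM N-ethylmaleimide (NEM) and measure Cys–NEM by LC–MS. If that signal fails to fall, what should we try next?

Before raising the dose, ask whether the readout can draw on anything besides its target. If it can, the extra contribution props up the total as the target dwindles. Here the counterpart of the contaminant and the muscle is cysteine bound reversibly to pyruvate, as the adduct 2MTDC. NEM consumes free cysteine, the adduct dissociates to replace it, and that is capped too. We might abandon a treatment that works.

Even mild NEM extraction reports free plus reversibly bound cysteine and can hide sequestration completely. Unlike the enzymologist, we need more than a change of assay reagent, so we turn to products made while the cells were alive. Keep the dose, extract parallel wells in 500 µL of plain 80% methanol, and measure 1DC and 3GC, cysteine's irreversible conjugates with triose phosphates, against labelled standards. Measure the triose phosphates too, since their decline would also lower the conjugates. With those steady, lower conjugates and higher 2MTDC indicate sequestration.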